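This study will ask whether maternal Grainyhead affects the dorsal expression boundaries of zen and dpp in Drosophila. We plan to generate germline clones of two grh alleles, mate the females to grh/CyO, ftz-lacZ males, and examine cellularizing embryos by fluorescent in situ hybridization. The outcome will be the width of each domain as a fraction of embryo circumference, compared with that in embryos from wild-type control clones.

**Source of embryos.** Clones will be induced with FLP in FRT42D grh/FRT42D GFP females expressing GFP maternally. We will not use the common 2R FRT ovoD chromosome, because its zygotic lethality over grh alleles eliminates the required females. Fathers will carry no GFP.

**Inclusion.** Embryos will count as clone-derived only if hand-sorted as GFP-negative before fixation, since heterozygous germlines produce fluorescent eggs. Because few will qualify, zen, dpp and lacZ probes will be multiplexed.

**Zygotic genotype.** Half the included embryos should be zygotic nulls, but neither absent lacZ stripes nor a severe phenotype will be taken alone to identify them. The balancer's reporter seems rarely to stain after maternal grh is removed. Stage-matched GFP-negative and GFP-positive siblings will be stained side by side, and genotypes assigned only if stripes appear in about half of each set.

**Comparison.** If that condition is met, we will add a breakdown by zygotic genotype, which will otherwise be reported as unknown. The primary analysis will compare all clone-derived embryos for each allele with controls.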